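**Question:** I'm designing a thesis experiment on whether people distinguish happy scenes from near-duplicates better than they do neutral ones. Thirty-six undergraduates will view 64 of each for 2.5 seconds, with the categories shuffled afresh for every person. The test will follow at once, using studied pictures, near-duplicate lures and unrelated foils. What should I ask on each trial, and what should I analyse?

**Best answer:** Order effects are the usual concern, and your shuffling takes care of them. I would think about whether a correct answer necessarily demonstrates the skill you're studying. Wherever something irrelevant also adds to a score, the group with more of it looks better than it is. Some dopamine brain scans, for example, read high in people with small heads, because resizing the image leaves only the brightest part of the target region being sampled.

If you ask "old or new?", your hidden bonus is failed retrieval. One student sees a picnic, remembers the original and notices that the basket has moved. Another recalls no picnic at all. Both say "new" and get full marks. Scoring this answer tends to favour neutral scenes, so you might report that happy scenes are harder to discriminate.

Give those two students different buttons. Define "old" as identical, "similar" as resembling a studied picture, and "new" as completely new, in the same words for everyone. Include happy and neutral foils, then calculate P(similar | lure) − P(similar | foil) for each person and category, and compare within participants. This can reverse the ranking obtained from "new". Finally, see where the weaker category's other lure responses went. Extra "old" answers suggest confusion with the original, while extra "new" answers suggest that it never came to mind.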